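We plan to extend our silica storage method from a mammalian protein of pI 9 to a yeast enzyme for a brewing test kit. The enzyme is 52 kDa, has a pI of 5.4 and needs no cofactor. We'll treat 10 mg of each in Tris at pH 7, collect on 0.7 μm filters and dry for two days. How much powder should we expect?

You're carrying a recipe over to a different kind of molecule, and borrowed conditions tend to understate what a newcomer can do. In mapping accessible DNA, for example, fixed nuclei give weak promoter signal at the temperature chosen for unfixed ones, and improve when hotter.

Your basic protein should give roughly 30 mg. I suspect the enzyme will give very little, and look wrongly unsuited to silica storage.

Acidic proteins can yield essentially nothing filterable in Tris, probably because they attract silica poorly. Neither a basic fusion partner nor a magnesium-induced precipitate guarantees capture. Switching to 50 mM glycine at pH 7.4 can make it nearly complete, though your enzyme is untested. Compare both buffers in 1 mL at 1 mg/mL for an hour, centrifuge, and assay supernatant and wash before committing the rest.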